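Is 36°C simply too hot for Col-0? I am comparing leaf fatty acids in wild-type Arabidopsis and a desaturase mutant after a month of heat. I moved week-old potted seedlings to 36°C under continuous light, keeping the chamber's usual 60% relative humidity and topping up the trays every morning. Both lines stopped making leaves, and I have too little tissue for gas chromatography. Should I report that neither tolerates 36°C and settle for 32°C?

Stalled seedlings like these can arise when a chamber is heated while its relative humidity stays unchanged. At 60%, going from 22°C to 36°C raises the vapor pressure deficit, a measure of the air's drying power, from 1.1 to 2.4 kPa. Leaves probably then lose water faster than roots deliver it, however full the trays are. Your apparent limit could be around 4°C too low.

Repeat at 36°C with at least 80% humidity, which brings the deficit back to about 1.2 kPa. In humid air, wild type can grow vegetatively for about a month at this temperature, although it will be sterile.

Verify the humidity with a logger among the pots. Add a humidifier or vented covers if necessary, then recheck the temperature. Establish seedlings for seven days at 17°C, transfer them, and harvest expanded leaves after 25–30 days. Look for continued leaf production and wild-type 18:3 near 20 mol%.

The exact threshold is not well established, so include some pots at 60% and the same temperature to check humidity's contribution yourself.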